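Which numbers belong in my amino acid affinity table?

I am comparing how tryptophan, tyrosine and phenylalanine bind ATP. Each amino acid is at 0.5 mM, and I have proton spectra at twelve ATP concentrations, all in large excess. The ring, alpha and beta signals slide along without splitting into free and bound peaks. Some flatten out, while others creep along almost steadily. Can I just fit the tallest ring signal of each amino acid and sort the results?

That could let your choice of peak decide the order, because protons within one molecule can give quite different apparent constants. Your creeping signals are especially unreliable, since a straight line fixes only Δδmax/Kd.

First fit every resolved, nonexchanging proton to δ = δ₀ + Δδmax·L/(Kd + L), where L is the ATP concentration. See whether the big, flattening curves agree. If they do, fit all protons of that amino acid together, with a common Kd but individual δ₀ and Δδmax values. Tabulate that Kd, its bootstrap or replicate interval, and the range across protons.

If big, flattening curves disagree beyond their uncertainty, look for pH changes, metal contamination and reference drift. Should the conflict remain, list each proton's apparent Kd.

Next, omit one proton at a time, refit and sort again. Call one amino acid the tighter binder only if it stays ahead. Otherwise, label the order probe-dependent and name the proton responsible.

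Shared fits have not been validated for amino acids binding nucleotides, so back up any important ordering with a different technique.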